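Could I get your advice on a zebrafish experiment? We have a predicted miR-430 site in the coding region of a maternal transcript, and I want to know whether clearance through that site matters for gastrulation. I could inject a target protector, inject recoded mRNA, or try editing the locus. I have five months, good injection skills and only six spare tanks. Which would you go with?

I'd inject recoded mRNA. Editing gives the cleanest answer, but a maternal transcript needs edited mothers, and even heterozygous F1 females are about six months away.

1. Make capped, polyadenylated wild-type and recoded mRNAs with the native UTRs. Break the seed match with two or three synonymous changes, in two independent versions, keeping codon optimality similar because it also affects clearance.
2. Inject matched doses at the one-cell stage, starting with 10, 30 and 100 pg. Include GFP mRNA and uninjected siblings.
3. Measure decay at 2, 4, 6 and 8 hours by qPCR specific to the injected RNA. Use random priming, since deadenylation distorts oligo(dT) results. Coding sites are often weak, so stop here if recoding doesn't stabilize it.
4. Score epiboly and convergent extension blind, in at least 30 embryos per condition from each of three clutches. Look for defects with both recoded versions at doses where wild type is harmless.

This shows whether persistence can disrupt gastrulation, but adds to the endogenous message, so stay near native levels. A target protector is the best follow-up on the endogenous transcript, provided you confirm stabilization and check protein levels, since ribosomes may displace it or be impeded by it. If the work will continue beyond five months, start raising edited founders in two tanks now.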